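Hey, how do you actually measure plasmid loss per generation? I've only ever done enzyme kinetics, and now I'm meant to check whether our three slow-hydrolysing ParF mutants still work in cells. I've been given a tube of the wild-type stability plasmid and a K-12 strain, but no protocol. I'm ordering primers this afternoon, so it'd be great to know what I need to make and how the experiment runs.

You grow plasmid-carrying cells without antibiotic for a known number of generations and count the fraction that remain resistant. It's essentially a first-order decay, with generations in place of time.

You need five plasmids: the wild type, your three mutants in that same backbone, and a partition-defective control. Today, order a mutagenic primer pair for each substitution, plus sequencing primers covering parFG and the upstream parH site. Ask whether the matching empty vector is available, and otherwise order a pair to delete the cassette. Check that your changes leave the start of parG and its ribosome binding site intact. Also confirm the intended host: the commonly used pFH450 derivatives have two origins and only drop to low copy in a polA strain such as BR825, so ordinary K-12 could make everything look stable.

Grow three independent transformants of each overnight with antibiotic. Wash, take a starting sample, and dilute 1:1,000 into plain LB at 37 °C. Each regrowth to saturation is about ten generations, so repeat daily for three to five days. At the start and after each passage, spread 100 µL of 100,000-fold and millionfold dilutions on plain agar. Patch 100 colonies onto antibiotic plates and then plain ones, counting only patches that grow on the latter.

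Plot the natural log of the resistant fraction against generations. The negative slope approximates loss per generation, so falling from 100% to 50% over 30 generations is about 2.3%. Faster growth of plasmid-free cells inflates this, so call it an apparent loss rate and check that the strains grow similarly.

While you make the mutants, do a trial with wild type and the negative control as soon as you have it. Wild type should be mostly retained and the control clearly lost. If both persist, check the host and copy number. If a mutant later matches wild type, extend to about 100 generations to catch a mild defect.

Before calling such a mutant unimpaired, also supply parFG from a compatible low-copy vector to a test plasmid carrying just the centromere, selecting only for the supplier. Keeping the genes beside their centromere can hide defects in mini-F, and might with ParF. Adjust expression until wild type fully stabilizes the test plasmid, compare the mutant at that level, and report both layouts.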